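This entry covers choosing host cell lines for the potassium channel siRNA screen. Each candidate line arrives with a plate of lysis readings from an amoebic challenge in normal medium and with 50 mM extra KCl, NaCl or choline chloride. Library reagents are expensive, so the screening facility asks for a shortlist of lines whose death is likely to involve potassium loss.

At 50 mM, sodium and choline salts can themselves stop most amoebic killing, so similar protection cannot disqualify a line.

1. Retest every line with all three salts, doubling from about 1.5 to 50 mM, because potency differences emerge below saturation.
2. Include potassium sulfate at half molarity to check that protection follows potassium.
3. Fit half-inhibitory concentrations (IC50s) against added cation, since these measure potency.
4. Shortlist lines where both control IC50s reliably exceed KCl's and the potassium salts agree. This supports selectivity even when everything protects at the top dose.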